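A biochemist naturally assumes that the protein in washed fat cells belongs to the cells. Yet albumin from the isolation buffer lingers and registers in the assay, so blots receive less cellular protein than intended.

Someone measuring a small cheek tumor in a mouse makes a similar assumption, but the calipers span muscle too, and can give a volume for a nearly absent tumor. Both readings include something besides their nominal subject.

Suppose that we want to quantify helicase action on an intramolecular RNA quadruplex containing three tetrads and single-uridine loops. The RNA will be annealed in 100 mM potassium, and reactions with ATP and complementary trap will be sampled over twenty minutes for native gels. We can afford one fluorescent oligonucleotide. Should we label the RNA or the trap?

A labelled trap reports only the accumulated product, and when several starting materials converge on one product, it overstates the conversion of each. Intermolecular quadruplexes formed during annealing can add to duplex as albumin adds to protein and muscle to volume. A helicase unable to open our compact fold might therefore seem proficient. Since the resulting duplexes are identical, sharper imaging of the product would not help.

Label the RNA, which makes the starting forms visible. The intermolecular form may be the sole source of duplex, so intramolecular unfolding has to be read from depletion of its own band. Assign the bands with folded RNA, a duplex marker and a lithium annealing. Plot every species as a fraction of total lane signal, from time zero, with and without enzyme. Take unfolding as 1 − m(t)/m(0) for the intramolecular fraction m, and report none detectable if m holds constant.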